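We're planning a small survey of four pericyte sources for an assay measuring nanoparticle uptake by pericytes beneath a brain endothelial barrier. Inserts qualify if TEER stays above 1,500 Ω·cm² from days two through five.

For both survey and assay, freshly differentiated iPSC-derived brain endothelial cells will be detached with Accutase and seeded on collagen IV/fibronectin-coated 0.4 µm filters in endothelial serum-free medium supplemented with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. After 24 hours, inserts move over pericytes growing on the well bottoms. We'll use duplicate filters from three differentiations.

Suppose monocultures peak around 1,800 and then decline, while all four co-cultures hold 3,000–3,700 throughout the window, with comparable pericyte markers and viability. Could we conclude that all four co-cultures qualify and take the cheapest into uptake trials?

The lowest co-culture value is twice the threshold throughout the window, so I need a substantial reason to reject the plain reading.

Retinoic acid catches my attention first, because it strongly tightens these endothelial cells by itself and could mask differences in how well the pericytes induce a barrier. That would matter if I wanted to rank the sources or call them biologically equivalent. But the question is whether they qualify, and the assay uses the same retinoic acid treatment, so its help carries over. The declining monocultures also suggest that the pericytes contribute something.

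Could retinoic acid, bFGF or the serum alter the pericytes themselves? They could, but markers and viability are comparable, and the exposure will be the same during the assay. Accutase can disturb surface proteins and the coating promotes attachment, yet both are shared by every arm, and the sustained resistance shows that junctions formed well.

Might the reading be inflated? Pericytes on the filter could add resistance or obstruct pores, but these sit on the well bottoms, outside the barrier being measured. A coated filter typically contributes tens to around a hundred Ω·cm², and ordinary temperature or electrode variation is unlikely to produce a consistent twofold margin. Duplicate filters from three differentiations would be thin for separating 3,000 from 3,700, but are adequate when everything clears 1,500 so comfortably.

TEER does not tell me whether the four sources take up nanoparticles equally, but qualification makes no such claim, and nothing given suggests that the cheapest is unsuitable.

On those results, I would confidently conclude that all four qualify under this protocol and take the cheapest into uptake trials.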